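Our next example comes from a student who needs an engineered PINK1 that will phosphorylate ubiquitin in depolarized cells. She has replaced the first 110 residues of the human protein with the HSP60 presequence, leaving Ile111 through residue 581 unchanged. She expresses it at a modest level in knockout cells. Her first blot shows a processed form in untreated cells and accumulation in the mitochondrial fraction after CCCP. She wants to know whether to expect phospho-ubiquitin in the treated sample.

Most people would predict a signal and run the standard phosphorylation blot, and here they would be right. Accumulation becomes misleading when PINK1 is fixed directly in the outer membrane, probably because it then bypasses the TOM import complex. Such a protein can be abundant and give no detectable phosphorylation. Trouble also arises when a truncation cuts into the predicted helix at residues 111–135, which packs against the C-terminal extension. But her HSP60 presequence delivers the protein through TOM, and her fragment starts at Ile111. She can go ahead with the construct she has.

She first plates her line beside knockout cells expressing comparable levels of wild type and kinase-inactive D384A. Each receives vehicle or 10 µM CCCP for three hours. She confirms depolarization by OPA1 cleavage, and takes PINK1 cleavage in the vehicle lanes as evidence of import.

Next she probes mitochondrial fractions for total PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. She divides each signal by a mitochondrial loading control, and divides that ratio by the corresponding ratio for depolarized wild type.

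Then she reads the controls. Wild type should respond to CCCP, and D384A should stay at background. If so, a rise in both phosphorylation signals in her line means just what it appears to mean: the fusion activates on depolarization. Phospho-Ser228 without phospho-ubiquitin would suggest faulty substrate recognition, while poor accumulation with neither signal would suggest a catalytic or helix interface defect. Nothing in her design leads us to expect either.

Laboratories have had mixed results with retargeted PINK1, so whenever you make such a prediction, confirm it in your own cells. For her, this ordinary blot does that job.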